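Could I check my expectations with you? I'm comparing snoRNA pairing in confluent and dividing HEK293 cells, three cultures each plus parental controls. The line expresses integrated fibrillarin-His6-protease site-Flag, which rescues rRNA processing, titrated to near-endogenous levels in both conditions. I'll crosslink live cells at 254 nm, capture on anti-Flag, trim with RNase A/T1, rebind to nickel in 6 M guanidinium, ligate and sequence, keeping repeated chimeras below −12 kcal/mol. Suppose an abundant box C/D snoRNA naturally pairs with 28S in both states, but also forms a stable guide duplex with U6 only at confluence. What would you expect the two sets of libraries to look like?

The first thing I notice is that the bait is a tagged transgene, so I'd ask whether it could pick up pairings that native fibrillarin never sees. That would need the tag to disturb snoRNP assembly, or excess protein to bind RNA outside its usual complexes. Your fusion rescues rRNA processing and sits near endogenous levels, which argues against both. The same protein is also present at the same level in both states, so it offers no good reason for a partner to appear only at confluence. And the snoRNA's own guide sequence chooses the target. I'm comfortable with the bait.

So I'd expect plenty of chimeras joining that snoRNA to 28S in all six tagged libraries, clustered at its usual target site. The three confluent libraries should also contain repeated snoRNA–U6 chimeras, mapping to the guide region and one complementary stretch of U6. A stable guide duplex should pass your −12 kcal/mol filter. In dividing cells, those chimeras should be absent or down at stray background counts, and the parental controls should yield very little of either kind.

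Chimeras are a small fraction of total reads, and the U6 ones will probably be much rarer than the 28S ones, so compare them relative to that snoRNA's total chimeras in each library. The picture should be a shared 28S interaction, with a reproducible U6 interaction added at confluence.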